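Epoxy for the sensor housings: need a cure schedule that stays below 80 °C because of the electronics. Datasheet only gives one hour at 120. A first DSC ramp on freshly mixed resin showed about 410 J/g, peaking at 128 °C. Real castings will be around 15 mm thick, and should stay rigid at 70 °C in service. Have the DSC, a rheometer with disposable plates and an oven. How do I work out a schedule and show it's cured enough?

I'd start by gelling at about 40 °C, perhaps overnight, then ramping at 0.2 °C/min to 75 °C for 24 hours. The cool stage matters because 410 J/g could raise the temperature by around 200 °C if trapped, and 15 mm sheds heat slowly.

First check that the resin can meet your target. Cure nearly stalls once Tg is roughly 10 to 25 °C above the cure temperature, and you want a Tg of at least 85 to 90 °C. Hold sealed 10 mg samples at 75 °C for 4, 8, 24 and 48 hours, then scan at 10 °C/min alongside one given the datasheet cure. Take first-heat Tg, and calculate conversion as one minus the residual heat divided by 410. Choose a time where both level off.

Find gel times at 40, 50 and 60 °C on the rheometer, using the modulus crossover at 1 Hz. Then cast a full-size dummy with a central thermocouple, using the warmest first stage that keeps it comfortably below 80 °C. If it overshoots, start cooler or pour in layers.

For proof, measure Tg at the core and surface of three castings and load one at 70 °C, including after humid exposure, which lowers Tg. If Tg stalls below about 85 °C, switch to a resin designed for low-temperature cure.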